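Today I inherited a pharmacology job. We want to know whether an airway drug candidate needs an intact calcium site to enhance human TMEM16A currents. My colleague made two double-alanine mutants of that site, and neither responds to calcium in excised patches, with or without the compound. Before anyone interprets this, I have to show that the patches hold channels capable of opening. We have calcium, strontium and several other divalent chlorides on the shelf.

Strontium tempts me because it works well on wildtype, but it depends on the same oxygen ligands as calcium. I want the activator these mutations affect least. Cadmium, though roughly a thousand times weaker than calcium normally, opens mouse single mutants that ignore both ions, and it needs no engineered cysteine.

Ours are human double mutants, so I will screen chemically different ions first. If cadmium works, I will end each recording with 10 mM, without chelators. Reversible current absent from untransfected patches would demonstrate working channels, whereas silence would settle nothing.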